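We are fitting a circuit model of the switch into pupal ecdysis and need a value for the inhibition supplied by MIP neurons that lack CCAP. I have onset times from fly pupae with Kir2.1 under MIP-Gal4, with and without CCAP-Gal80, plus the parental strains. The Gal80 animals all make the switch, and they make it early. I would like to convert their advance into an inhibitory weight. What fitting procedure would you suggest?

Measure the advance again using Burs-Gal80 and Pburs-Gal80 before fitting any weight. Your conversion assumes that the neurons triggering ecdysis, in abdominal neuromeres 1–4, are fully spared. CCAP-Gal80 lets some MIP-Gal4 activity through in those cells, whereas lines from their co-expressed bursicon genes shut it down. An early switch shows only that they still function. Residual Kir2.1 should slow them and could make your weight too small, although nobody has quantified that bias.

First, put each of the three Gal80 lines with MIP-Gal4 and UAS-mCD8-GFP. Stain for CCAP and GFP at the age you film, as the evidence for leakage is larval and qualitative. Record, by segment, which CCAP cells lose GFP, and confirm that the targets keep it.

Next, film all three silencing genotypes beside your controls. Read timing differences alongside the images, because bursicon lines should leave the CCAP/MIP cells of neuromeres 8–9 silenced. If your model needs those active, try CCAP-Gal80 together with a bursicon line and validate this untested combination.

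Fit the weight to the genotype whose staining matches your model.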